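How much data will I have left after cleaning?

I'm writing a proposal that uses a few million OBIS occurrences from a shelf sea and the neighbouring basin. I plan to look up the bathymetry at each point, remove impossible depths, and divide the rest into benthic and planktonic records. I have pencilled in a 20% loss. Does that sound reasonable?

If "impossible" means deeper than the pixel, pencil in half of the records that have depths, with the shelf hit hardest. What remains may be only about 5% benthic. If half your download also lacks depths, you could end up classifying just a quarter. Seabed samples have no margin for error, so failing doesn't make them wrong.

I'd give two figures in the proposal. One is for a coarse screen that removes records reporting over 500 m from the shallow side of the 500 m contour. That should cost well below 1%.

The other is for the pixel comparison. Take d = sample depth − bottom depth, both positive downward, and a tolerance t reflecting depth accuracy. Below −t is planktonic, within ±t is benthic, and above t gets flagged and held out of the split. Keep flagged and depthless records for coverage work.

People's results vary, so get both figures from a random draw of your own data. Map the flags and try several tolerances, but don't promise that loosening t will rescue most records.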